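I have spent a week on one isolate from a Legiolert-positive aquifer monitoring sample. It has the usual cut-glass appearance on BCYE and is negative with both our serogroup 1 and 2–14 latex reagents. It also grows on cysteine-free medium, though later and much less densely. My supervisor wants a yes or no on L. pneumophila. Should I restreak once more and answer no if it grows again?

Another streak cannot give you that answer. Scant growth without cysteine can be a lasting property of environmental L. pneumophila, and the same strains can escape both latex reagents. What looks like two separate exclusions may be one unusual strain.

Tell your supervisor it is presumptive L. pneumophila, and submit a colony for MALDI-MS in duplicate. Answer yes if either spot matches the species with a score above 2.00. A positive mip qPCR on the tray fluid also confirms it. If the instrument returns "no identification," keep the question open and run the qPCR.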